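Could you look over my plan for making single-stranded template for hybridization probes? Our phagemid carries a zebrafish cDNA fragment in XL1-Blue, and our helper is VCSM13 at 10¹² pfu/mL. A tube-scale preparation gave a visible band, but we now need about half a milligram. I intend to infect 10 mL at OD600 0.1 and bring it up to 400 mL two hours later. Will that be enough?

Test that schedule before committing to it. In DH12S with M13KO7, output depends on how many cells are infected initially. Infection around OD600 0.6 gives several times more DNA than infection at 0.1, and subsequent dilution can wipe out production. However, experience differs between labs, and other strains are routinely diluted successfully, so your pair needs its own check.

1. Infect duplicate, equal-volume cultures at OD600 0.1 and 0.6. Hold the multiplicity at 3, using pfu = 3 × OD600 × 8 × 10⁸ × mL. Additional helper cannot substitute for missing cells.
2. After two hours, dilute part of each culture fortyfold and keep an equal final volume undiluted. Add kanamycin and shake overnight.
3. Precipitate particles from 1 mL of each. Digest them for an hour at 42 °C in 50 µL of TE with 0.1% SDS and 100 µg of proteinase K.
4. Compare the phagemid bands on 0.7% agarose.

If your schedule matches the best condition, keep it. If dense, undiluted cultures win, grow two 200 mL cultures in 2 L baffled flasks and infect both at 0.6.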